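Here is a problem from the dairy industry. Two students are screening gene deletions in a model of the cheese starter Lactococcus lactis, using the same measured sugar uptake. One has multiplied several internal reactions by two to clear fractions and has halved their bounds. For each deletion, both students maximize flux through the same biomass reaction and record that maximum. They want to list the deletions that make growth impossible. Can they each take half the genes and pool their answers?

Yes, they can. You'll recall that rewriting coefficients causes trouble when an objective adds up fluxes across reactions, as MOMA does when it measures distance from the wild type. Rescaling then changes each reaction's weight, and we would switch to metabolite turnover. But look at what these students optimize: a single flux, biomass. Their models allow exactly the same chemical conversions, so the greatest achievable growth is identical. They should carry on with ordinary flux balance analysis, closing the reactions each deletion disables, maximizing growth, and pooling the lists.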